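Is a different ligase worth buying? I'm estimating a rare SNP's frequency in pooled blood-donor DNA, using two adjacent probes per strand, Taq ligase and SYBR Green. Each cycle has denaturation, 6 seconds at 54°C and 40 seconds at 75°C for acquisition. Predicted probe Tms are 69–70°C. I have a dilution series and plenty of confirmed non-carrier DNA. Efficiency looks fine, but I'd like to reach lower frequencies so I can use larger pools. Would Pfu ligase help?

Cut your acquisition time before buying anything. Neither Pfu ligase nor gap filling is a dependable improvement, and gap filling can roughly halve efficiency.

Your program effectively ligates twice per cycle. The enzyme still works at 75°C, where it probably seals probes that briefly pair with wild-type DNA or each other. Non-carriers then come up earlier, although efficiency barely moves. Removing ten seconds might lower your limits about threefold.

Go to the briefest acquisition that gives dependable readings, perhaps 15–30 seconds depending on the machine. Next, trim one probe per strand to a Tm of 65–67°C and leave its neighbour alone. Make sure the joined product still melts at least 10°C above the probes.

This explanation is unproven and your gain may differ, so run your dilutions and about 25 non-carriers under each program. From the line Ct = a + b × log10(frequency), calculate 10^((m − k × s − a)/b), where m and s are the non-carriers' Ct mean and standard deviation. Use k = 3 for detection and 10 for quantification, and keep whichever program gives the lowest values.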